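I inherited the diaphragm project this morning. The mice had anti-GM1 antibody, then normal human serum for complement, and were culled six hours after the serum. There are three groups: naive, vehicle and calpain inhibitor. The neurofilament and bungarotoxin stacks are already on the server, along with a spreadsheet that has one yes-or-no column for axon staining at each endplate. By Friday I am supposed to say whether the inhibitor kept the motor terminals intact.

Six hours after anti-GM1 may be too soon for damaged neurofilament to have gone. A terminal reduced to bright specks would earn a "yes", making my vehicle mice look healthy. The evidence for this is slim, so I'll check injured against naive tissue first and fix my definitions.

Then I'll replace that column with three: continuously branched, fragmented and absent. I'll score blind, taking at least 100 bungarotoxin-selected endplates from each mouse. My endpoint will be the percentage continuously branched per animal, with specks counted as injury alongside empty endplates.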